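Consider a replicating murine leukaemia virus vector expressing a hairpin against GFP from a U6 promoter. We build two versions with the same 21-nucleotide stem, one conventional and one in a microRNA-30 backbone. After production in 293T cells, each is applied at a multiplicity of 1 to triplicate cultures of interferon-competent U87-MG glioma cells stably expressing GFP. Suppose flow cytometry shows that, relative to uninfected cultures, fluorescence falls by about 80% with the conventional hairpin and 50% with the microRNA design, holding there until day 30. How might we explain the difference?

With the promoter and stem shared, I first look at how each transcript becomes a guide. The conventional hairpin is ready for export and Dicer cleavage. The microRNA-30 version must first be cropped by Drosha, an extra step at which material can be lost. Shifted cleavage sites could also alter the guide's ends and its loading into Argonaute.

Could interferon explain the gap? These cells can respond, and conventional U6 hairpins sometimes provoke them. But residual fluorescence is 20% versus 50%, so a nonspecific effect would need to cut GFP a further 2.5-fold for a month. I would expect that to bring obvious growth problems and restricted viral spread. A 21-base-pair stem is a poor PKR activator, murine leukaemia virus is a weak interferon inducer, and both constructs share the vector. I think this is unlikely, and a scrambled hairpin would check it.

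I also wonder about delivery, since Drosha could cut vector genomes carrying the microRNA, and replicating vectors can lose inserts. However, a multiplicity of 1 initially infects roughly 63% of dividing cells, and spread should erase a modest lag well before day 30. Early deletion mutants could fix a lower plateau by blocking superinfection, but would need to occupy nearly 40% of cells. That seems a lot for a small insert, and would show as a distinct GFP-bright population.

My best explanation is that the conventional hairpin yields more functional guide RNA per cell, because its processing from U6 is more efficient. I would expect a small-RNA northern blot to show more mature guide from that construct.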